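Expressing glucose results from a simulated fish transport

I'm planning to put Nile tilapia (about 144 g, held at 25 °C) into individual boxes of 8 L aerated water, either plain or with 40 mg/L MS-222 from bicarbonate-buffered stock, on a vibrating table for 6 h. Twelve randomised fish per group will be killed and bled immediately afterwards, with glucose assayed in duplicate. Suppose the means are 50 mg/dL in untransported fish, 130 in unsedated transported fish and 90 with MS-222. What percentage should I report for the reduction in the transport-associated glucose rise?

The quantity of interest is the rise above the untransported baseline. Without sedation, this is 130 − 50 = 80 mg/dL, and with MS-222 it is 90 − 50 = 40 mg/dL. Sedation therefore removes 40 of the 80 mg/dL. Dividing by 130 instead gives about 31%, which describes the reduction in total glucose concentration and includes glucose present regardless of transport.

Six hours in anaesthetic could conceivably injure the gills and disturb gas exchange or ion balance. However, 40 mg/L is a sedative dose for tilapia, the stock is buffered, and the aerated water holds only about 18 g of fish per litre. Injury severe enough to shift glucose by tens of mg/dL is unlikely under these conditions. Respiratory or osmotic stress would also tend to raise glucose, so it would shrink the apparent benefit rather than create it.

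MS-222 might also alter glucose independently of transport. A sedated, untransported group would be needed to separate that effect from suppression of the stress response. The comparison here concerns the net outcome of transport with or without the drug, however, so any direct effect properly belongs in the result and the shared baseline is appropriate.

The figure to report is 50%, calculated as 100 × (130 − 90)/(130 − 50). Suitable wording is: “MS-222 at 40 mg/L reduced the transport-associated rise in glucose by 50%, from 80 to 40 mg/dL above untransported controls, measured immediately after 6 h of simulated transport.” The three group means should accompany it, with a confidence interval that includes uncertainty in the baseline.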